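A long untranslated tail can hold most of the sequencing reads from a short peptide's gene, for reasons still unknown. Count the whole transcript, and a peptide that the gland barely makes can rise towards the top of your abundance list.

Mouse telomeres get a similar promotion on gels. The enzyme that releases them cuts far inside the chromosome, so the measured piece includes a long stretch that isn't telomere. The mechanisms are unrelated, but each number absorbs something it wasn't meant to count.

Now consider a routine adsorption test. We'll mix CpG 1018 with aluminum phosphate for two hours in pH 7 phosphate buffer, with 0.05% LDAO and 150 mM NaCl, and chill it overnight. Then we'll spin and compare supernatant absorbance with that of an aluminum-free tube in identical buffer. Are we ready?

Adsorbed CpG is our coding region, our true telomere. The unwanted addition is CpG lost to detergent. LDAO at 0.05% can apparently precipitate it, even in clear, neutral saline, so suspect that first if this negatively charged adjuvant shows partial depletion.

Won't the control correct it? Unfortunately, that tube can lose CpG too, and unequal losses could push our answer either way. The effect hasn't appeared in every laboratory, so add a tube with neither aluminum nor LDAO and process it identically. If our original control matches it within replicate error, proceed. Otherwise, cut the detergent until they agree, and only then calculate binding.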